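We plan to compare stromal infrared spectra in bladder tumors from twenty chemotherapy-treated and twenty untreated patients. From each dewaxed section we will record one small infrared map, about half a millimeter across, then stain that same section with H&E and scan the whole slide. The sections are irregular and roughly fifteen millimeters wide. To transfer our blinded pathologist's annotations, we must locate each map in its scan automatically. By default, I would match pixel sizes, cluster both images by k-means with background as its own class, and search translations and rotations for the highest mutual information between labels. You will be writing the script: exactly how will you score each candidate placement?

Mutual information suits your unmatched cluster labels because it rewards any consistent correspondence between them. However, it also treats background as just another label. A placement entirely on empty slide scores zero, which is harmless, but one straddling the section edge can pair infrared stroma with empty slide and infrared tumor with tissue. That can outscore the true location, where the two clusterings will agree only imperfectly.

There are many opportunities for this accident. A half-millimeter map covers roughly a thousandth of your section and may contain just one simple boundary, while the long, irregular outline offers many shapes to match at every rotation. Normalizing the score would not help, since the labels would remain interchangeable. Simply dropping background pixels would let small, accidentally matching overlaps win. Staining distortion is less worrying, because you are imaging the same section and a rigid fit should be adequate over so short a distance.

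The score therefore needs to use the one correspondence you already know, that tissue must land on tissue. I would define tissue masks independently of k-means, using amide I absorbance and H&E optical density, and cluster only within them. I would reject any placement where the masks disagree over more than 10% of the map, counting positions outside the scan as background. That tolerance is my starting guess for small tears and masking errors.

Each surviving placement would score the mutual information between labels at pixels that are tissue in both images, multiplied by the fraction of infrared tissue pixels included. Because repetitive stroma could still match several interior sites, the script would withhold annotation transfer whenever a spatially distinct placement scores nearly as well as the winner. I would use this constrained score, since the default carries a real risk of confidently placing maps on the section edge and importing the wrong annotations.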